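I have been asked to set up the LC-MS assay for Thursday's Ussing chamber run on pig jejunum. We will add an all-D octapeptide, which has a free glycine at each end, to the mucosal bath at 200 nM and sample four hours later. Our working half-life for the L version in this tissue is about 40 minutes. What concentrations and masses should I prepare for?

Bath readings reflect what brush-border peptidases leave behind. Glycine has no D form, so these ends can still be trimmed despite their D neighbors, and standards near 200 nM would sit too high. I'll provisionally double the L half-life to 80 minutes: 200 × 2^(−240/80) leaves 25 nM. I'll calibrate from 2 to 250 nM, allowing for quench dilution, and monitor losses from either end and both, since the leading fragment may switch. Evidence for doubling is thin and labs disagree, so I'll first check samples at 0, 30, 60, 100 and 160 minutes.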